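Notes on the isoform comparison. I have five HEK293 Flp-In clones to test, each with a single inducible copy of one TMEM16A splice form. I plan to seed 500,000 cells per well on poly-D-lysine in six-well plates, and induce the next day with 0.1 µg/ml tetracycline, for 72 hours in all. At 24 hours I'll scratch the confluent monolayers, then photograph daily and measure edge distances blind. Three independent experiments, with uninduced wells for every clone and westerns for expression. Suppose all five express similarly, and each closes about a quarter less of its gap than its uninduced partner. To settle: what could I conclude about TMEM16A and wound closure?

Let's draw one clone with and without induction. That pairing removes clonal differences, but two things change between the wells: TMEM16A and tetracycline. Since all five clones slow equally, could the drug be responsible? Tetracyclines can inhibit metalloproteinases and mitochondrial translation, but generally at micromolar concentrations or well above. We have about 0.2 µM, and it decays in medium. A 25% slowing from that is unlikely. Treating parental or empty-vector cells would be a cheap confirmation, and we would expect no effect.

Next we ask what closes the gap. We follow it for 48 hours, roughly two HEK293 doublings, so both movement and division contribute. A modest change in growth could explain a fair part of the difference. That leaves the closure result intact, but it limits what we can say about the mechanism.

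So we can conclude that inducing TMEM16A slows wound closure by about a quarter in these cells, and that all five splice forms do so at similar expression, with no difference detectable at this precision. The alternative segments that vary among them appear unnecessary for the effect. We haven't yet shown that migration itself slows, that chloride conduction is required, or that native TMEM16A behaves this way in other tissues. Cell counts and a scratch with division blocked would separate movement from growth, and a similarly expressed non-conducting mutant would distinguish channel activity from the presence of extra membrane protein.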